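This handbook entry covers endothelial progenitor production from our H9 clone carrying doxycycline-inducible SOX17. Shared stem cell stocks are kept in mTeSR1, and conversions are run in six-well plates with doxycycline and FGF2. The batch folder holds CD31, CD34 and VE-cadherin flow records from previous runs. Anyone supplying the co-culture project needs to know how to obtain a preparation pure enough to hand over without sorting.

Final purity depends partly on the medium in which cells lived before SOX17 was switched on. Inducing straight from mTeSR1 can cap it near 60%, even with ample FGF2, whereas E8-adapted cells can reach about 90%.

1. Thaw with overnight Y-27632 to aid survival.
2. Maintain the cells in albumin-free E8 for several passages, initially three. Do this before banking too, because raising FGF2 later cannot replace it.
3. Carry a sister culture in mTeSR1 when first qualifying a clone, and induce and harvest it identically. The benefit has not been established across lines.
4. Begin day 0 with Advanced DMEM/F12 containing GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Continue for at least four to five days, since weaker or briefer induction converts fewer cells.
5. Dissociate and replate at reduced density on day 2, which greatly improves conversion.
6. Feed 25–50 ng/mL FGF2 from then until harvest, because SOX17 alone yields little CD31.
7. Pick the harvest day from staining on days 5–8. Require CD31 together with CD34, as CD34 alone overstates success.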